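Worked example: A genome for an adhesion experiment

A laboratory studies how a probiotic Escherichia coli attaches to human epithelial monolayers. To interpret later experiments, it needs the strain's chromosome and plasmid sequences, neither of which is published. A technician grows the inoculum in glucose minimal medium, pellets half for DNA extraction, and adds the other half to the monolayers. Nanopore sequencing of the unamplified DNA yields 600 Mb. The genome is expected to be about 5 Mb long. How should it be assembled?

The choice of workflow depends on what entered the extraction tube. When bacteria are harvested together with an excess of mammalian cells, some host repeats fail to align to the host reference and may be assembled as spurious plasmids. In that setting, it helps to select reads carrying bacterial Dam methylation. Here the pellet was taken from the inoculum and never touched the monolayers. It contains no host DNA, and a standard isolate assembly is appropriate.

1. Estimate depth directly from the yield: 600 Mb divided by 5 Mb is 120-fold.
2. Remove low-quality reads, retaining good short ones that may represent small plasmids.
3. Run a long-read assembler on the remainder and polish the consensus.
4. Map the reads back, checking that coverage is even and that reads span the join of each circular contig.
5. Annotate the contigs, and examine the smaller circles for plasmid replication genes.

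A methylation filter would have no human reads to exclude from this library, and it could discard genuine plasmid reads that contain few Dam sites.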